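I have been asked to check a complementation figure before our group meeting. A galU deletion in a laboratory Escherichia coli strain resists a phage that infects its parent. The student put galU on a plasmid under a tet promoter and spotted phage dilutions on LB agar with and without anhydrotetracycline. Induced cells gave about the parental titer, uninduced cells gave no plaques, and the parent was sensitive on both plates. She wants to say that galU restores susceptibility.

A sugar used as an inducer also changes the sugars available to the cell, and it can reverse a sugar-metabolism defect without any help from the cloned gene. Had she used arabinose, I would withhold judgment until I saw the empty-vector mutant on arabinose. Her inducer, however, is anhydrotetracycline, which is not a sugar, and both plates contain the same nutrients. That explanation does not apply here. I will read the induced and uninduced plates in the usual way and tell her that the figure supports complementation by galU.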